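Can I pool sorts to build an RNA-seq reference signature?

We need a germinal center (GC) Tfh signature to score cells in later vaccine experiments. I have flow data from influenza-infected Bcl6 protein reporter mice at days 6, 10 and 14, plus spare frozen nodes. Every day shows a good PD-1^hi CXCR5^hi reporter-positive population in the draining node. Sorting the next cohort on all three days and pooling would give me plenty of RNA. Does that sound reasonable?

Most people would sort that gate on every day and treat it as one cell type. Your signature would then probably blend two stages. At day 6, GCs have generally not formed, and high-gate cells have only the intermediate Bcl6 induced by priming. Around day 14, after differentiation that depends on B cells, the same gate has far more. Both stages are reporter-positive, so stage your samples first.

1. Establish which days have GCs, using GC B cell counts and GL7+ IgD-negative areas in your frozen nodes.
2. Separate antigen-specific CD44^hi CD4 cells into CXCR5-negative, intermediate and high gates, with identical boundaries throughout.
3. Export reporter mean fluorescence intensity (MFI) for each gate and for naive cells.
4. Compute (high MFI − naive MFI) / (intermediate MFI − naive MFI). It should be around 1 before GCs and well above 1 at their peak. Show raw MFIs as well, since the intermediate reference can move.
5. Accept a sample as GC-Tfh only if GCs are present and its Bcl6 is clearly above intermediate. This decision matters most for your signature. Confirm that the frequency of accepted cells follows GC B cells over time.
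6. For comparison populations, divide the intermediate gate by Tigit and IL-7Rα once expansion subsides. Tigit+ IL-7Rα-negative cells lean toward GC-Tfh, and the reverse phenotype leans toward memory. Check that Bcl6 climbs from Tigit-negative to Tigit+ to GC-Tfh. Skip this around day 7, when almost all responders express Tigit.

You will probably build the reference from day 14. If RNA is scarce, pool mice within that day. Sequence early cells separately, without assuming that they all go on to become GC-Tfh, because population snapshots cannot establish that.

Not every lab sees the same pattern, so use your existing files as a pilot and measure the fold rise before booking the sorter.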